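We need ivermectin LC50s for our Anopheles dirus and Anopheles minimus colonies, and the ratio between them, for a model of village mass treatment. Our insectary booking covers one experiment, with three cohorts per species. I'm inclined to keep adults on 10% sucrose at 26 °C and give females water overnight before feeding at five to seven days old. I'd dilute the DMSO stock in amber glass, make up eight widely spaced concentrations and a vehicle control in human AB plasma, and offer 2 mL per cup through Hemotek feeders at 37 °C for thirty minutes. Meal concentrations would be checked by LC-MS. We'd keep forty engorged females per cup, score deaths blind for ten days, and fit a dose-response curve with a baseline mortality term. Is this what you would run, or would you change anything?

Your numbers are ample. Nine cups across three cohorts give over a thousand females per species, and eight concentrations even threefold apart span about 2,000-fold, enough to bracket both LC50s. Loss of ivermectin to surfaces is unlikely to matter, because albumin at roughly 600 µM vastly exceeds a drug present at tens of nanomolar and keeps it in solution, and LC-MS would reveal any shortfall. Forty females drink only a small fraction of 2 mL, and your baseline term handles ordinary deaths by 15 to 17 days of age.

The meal itself concerns me more. Red cells make up about 40 to 45% of blood and hold most of its protein, so plasma supplies only around a third of the protein in a natural meal. Ivermectin sits mainly in plasma, so equal volumes of plasma and blood at the same plasma concentration can differ in drug content by nearly twofold. You could correct for that on paper, but anophelines also expel fluid while feeding to concentrate red cells, to an extent that varies between species. Without cells, the volume processed, the drug retained and the course of digestion could all change.

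I can't predict the net direction, but a shift approaching twofold is plausible, and it need not be equal in the large An. dirus and the small An. minimus. It could therefore distort a severalfold species ratio while the curves and LC-MS results looked excellent.

I would replace the plasma with reconstituted blood, adding washed human red cells to your spiked AB plasma at 40% haematocrit, controls included. The 54 cups need about 110 mL of meal, or roughly 45 mL of packed cells. Run the LC-MS on plasma spun from the finished meals, so that the LC50s match the plasma concentrations your model presumably uses, and keep the rest as planned.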